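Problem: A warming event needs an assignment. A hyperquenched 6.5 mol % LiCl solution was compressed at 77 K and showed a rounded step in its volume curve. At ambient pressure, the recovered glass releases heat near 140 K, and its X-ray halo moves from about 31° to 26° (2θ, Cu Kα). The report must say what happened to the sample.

Most people first overlay pure water's data and, seeing a match, report a polyamorphic transition. However, a salt-dominated glass gives all three signs simply by becoming mobile and shedding its densification at nearly the same temperature.

Compare glass transitions instead. Pressure-anneal a sample by warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. Scan at 30 K/min just past the first exotherm, avoiding crystallization. Hold near 128 K for 30 minutes, cool, and rescan.

The first scan matters most. A separate transition near 120 K, ahead of a spike and the exotherm, supports polyamorphism. One large transition near 140 K in both scans, matching a concentrated reference, indicates relaxation. A large step in the rescan alone settles nothing.

Confirm with diffraction every 2 K, where coexisting halos support a transition and smooth drift favors relaxation. Broad halos can mimic drift, so calorimetry must agree. Relaxation is the provisional reading for this sample, but laboratories report mixed results, so check against your own concentration series.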